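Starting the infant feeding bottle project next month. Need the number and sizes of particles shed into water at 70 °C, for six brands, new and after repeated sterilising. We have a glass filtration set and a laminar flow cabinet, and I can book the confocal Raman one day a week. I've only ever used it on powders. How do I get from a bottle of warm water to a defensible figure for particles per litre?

Filter the water and count particles identified by Raman. Fill each bottle with a measured volume of prefiltered water at 70 °C, shake for 60 seconds, cool consistently and filter, with rinses, onto 0.8 µm gold-coated polycarbonate.

Locate and size particles optically, checking outlines by eye, then measure each near its centre at 50×, starting with 532 nm, a few milliwatts and 2 to 5 seconds, longer if weak. Fast maps can miss or shrink particles, though not on every setup, so check any against the optical image. Count from 5 µm upwards, checking matches because slip additives can mimic polyethylene. Subtract the blank, scale for any unscanned area and divide by the litres filtered.

Use three bottles per brand, new and after 10 and 20 sterilisations, with a hot-water blank in glass per batch and a spiked recovery check. Pilot one brand first, since Raman time will limit you to a few filters weekly.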